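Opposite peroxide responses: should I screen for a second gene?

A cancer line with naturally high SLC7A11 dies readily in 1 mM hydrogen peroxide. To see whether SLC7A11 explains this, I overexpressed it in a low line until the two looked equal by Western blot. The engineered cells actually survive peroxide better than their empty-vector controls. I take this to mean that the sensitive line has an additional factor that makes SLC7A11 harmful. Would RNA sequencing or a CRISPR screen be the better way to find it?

You may need neither, because your lines could simply be importing different amounts of cystine. Overexpressed SLC7A11 tends to do less than an equal band of endogenous protein, probably because it competes for the SLC3A2 needed for surface delivery. That can flip this phenotype: at your peroxide dose, about five times baseline uptake can protect, whereas close to ten times can increase death.

Measure [14C]cystine uptake in the parent, the engineered line and the sensitive line in one experiment. Do it without peroxide, which itself raises uptake, and use a linear time point and an erastin control. Divide each line's background-subtracted counts per cell by the parent's.

If the engineered line is low, make stronger expressers until uptake matches the sensitive line, accepting a heavier band. Then repeat the challenge. If protection turns into sensitivity, transport level can explain your result. If the difference persists at equal uptake, a screen becomes worthwhile.

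The protein–uptake gap has been seen in few lines and has no established size, so measure yours directly.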